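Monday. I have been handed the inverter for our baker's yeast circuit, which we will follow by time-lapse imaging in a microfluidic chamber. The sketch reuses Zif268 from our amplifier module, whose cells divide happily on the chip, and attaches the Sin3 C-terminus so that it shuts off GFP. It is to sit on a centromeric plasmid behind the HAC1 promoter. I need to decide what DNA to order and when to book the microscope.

What catches my eye is a corepressor attached directly to a domain that reads just nine bases. Counting both strands, 2 × 12 million / 4^9 gives about 90 chance sites. Our amplifier shows only that cells tolerate an activator with that specificity. A repressor could silence something essential, and Zif268–Sin3 can fail to yield pickable colonies even with this modest promoter and copy number. I might have nothing to load into the chamber.

I will order a TetR design, since its operator is 19 bases long and its corepressor fusions grow normally. Sin3 represses rather weakly on TetR, so my construct will be TetR, an SV40 nuclear localisation linker, then Tup1. HAC1 can stay. GFP gets a TEF1 promoter with four tet operators, which I will also image without repressor for my baseline.

The off-target explanation is inferred, and the growth evidence is only qualitative. If the team insists on Zif268, I will transform both versions into our imaging strain side by side. I will book the microscope once I have colonies.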